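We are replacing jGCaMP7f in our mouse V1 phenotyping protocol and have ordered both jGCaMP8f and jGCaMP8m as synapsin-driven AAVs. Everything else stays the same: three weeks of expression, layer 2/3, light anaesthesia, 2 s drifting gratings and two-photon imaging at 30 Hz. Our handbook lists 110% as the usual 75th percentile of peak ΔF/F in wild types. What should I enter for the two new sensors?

**Best answer:** Enter about 45% for jGCaMP8f (110% × 0.4) and about 95% for jGCaMP8m (110% × 0.85). Only jGCaMP8s would raise your figure, by about 1.9 times.

All three give bigger single-spike signals than jGCaMP7f, which makes raising the norm tempting. However, 30 Hz sampling misses short-lived peaks, and quickly decaying signals probably build up less during a grating. Keeping 110% would make normal jGCaMP8f animals appear severely affected.

Label these entries as provisional, check them in wild types expressing each sensor, and remeasure whenever the stimulus or frame rate changes.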